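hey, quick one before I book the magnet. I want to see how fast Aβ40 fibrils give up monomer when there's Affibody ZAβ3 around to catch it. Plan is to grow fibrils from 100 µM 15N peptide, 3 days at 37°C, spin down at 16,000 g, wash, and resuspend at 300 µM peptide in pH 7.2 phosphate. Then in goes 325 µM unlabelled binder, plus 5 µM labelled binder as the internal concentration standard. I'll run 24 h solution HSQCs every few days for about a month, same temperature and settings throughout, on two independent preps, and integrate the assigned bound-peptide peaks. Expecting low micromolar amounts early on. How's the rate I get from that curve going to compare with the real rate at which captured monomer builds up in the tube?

Fibrils tumble too slowly to give sharp HSQC peaks, while the Aβ40:ZAβ3 complex, at roughly 17 kDa, shows up well in slow exchange. With nanomolar affinity and binder in excess, essentially all free monomer gets captured, so your bound-peptide integrals are proportional to the amount caught. Each spectrum averages over 24 hours, but that hardly distorts a curve developing over weeks, provided you plot it at the acquisition midpoint. Low micromolar signals should be workable with that much averaging, especially on a cryoprobe.

So your rate should follow the real build-up closely, with the absolute scale as good as your standard. When you calculate that, count the natural-abundance 15N in the unlabelled binder. At 0.37% of 325 µM it adds about 1.2 µM, making the effective standard 6.2 µM. Using 5 µM would put your concentrations and initial slope about a fifth low, though the curve's shape would be unchanged.

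The labelled binder also joins the complex in the same proportion as the rest, so sum its free and bound peaks as capture proceeds. Use several well-resolved amides from structured regions of both partners, with a long enough recycle delay, to keep their responses comparable.

Go ahead and book it. Fit the early slope with a free intercept to allow for any monomer carried through the wash, and use the two preps to gauge how much the rate varies between batches.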